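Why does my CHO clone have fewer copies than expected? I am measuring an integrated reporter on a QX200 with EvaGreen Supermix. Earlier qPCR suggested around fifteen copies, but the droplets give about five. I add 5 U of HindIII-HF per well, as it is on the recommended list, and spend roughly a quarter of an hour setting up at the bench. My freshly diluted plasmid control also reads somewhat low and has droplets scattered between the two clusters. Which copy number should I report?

A stretch of DNA enters one droplet however many copies of your reporter it carries. Integrated constructs often form tandem arrays, so your count is only right if the enzyme separates them before droplets form. HindIII-HF can leave DNA largely uncut in EvaGreen Supermix at room temperature, despite being recommended, and so can BamHI-HF. Your control fits this explanation, because supercoiled plasmid can amplify poorly and give intermediate droplets.

Before reporting either number, find out whether your DNA is being cut.

1. Check the map. The enzyme must cut between copies and spare both the reporter and reference amplicons.
2. Make 22 µL test reactions with 1× supermix, 5.5 U of enzyme and about 140 ng of DNA, which is enough to see on a gel. Do this for both plasmid and genomic DNA.
3. Leave one set at room temperature and another at 37 °C for 15 minutes. Include uncut DNA and a digest in the enzyme's own buffer.
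4. Run everything on agarose. A plasmid cut once should move from the faster supercoiled position to its full linear length, and genomic DNA should become a smear.
5. Use the condition that looks like the buffer digest. For your enzyme, expect that to be 15 minutes at 37 °C before droplet generation. If neither works, digest separately and dilute into the mix, or change enzymes. ScaI-HF can cut at room temperature, although it may leave some plasmid circular, and its sites must suit your construct.
6. Rerun the clone beside a predigested aliquot and confirm that they agree, since a smear does not show that every repeat came apart. Also check that warming adds no positives to your blanks.

The evidence for this behavior comes from one laboratory and one formulation, and the size of the copy-number bias is unmeasured. You therefore cannot rescue the old result with a correction factor, and should test your exact enzyme, mix and temperature.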